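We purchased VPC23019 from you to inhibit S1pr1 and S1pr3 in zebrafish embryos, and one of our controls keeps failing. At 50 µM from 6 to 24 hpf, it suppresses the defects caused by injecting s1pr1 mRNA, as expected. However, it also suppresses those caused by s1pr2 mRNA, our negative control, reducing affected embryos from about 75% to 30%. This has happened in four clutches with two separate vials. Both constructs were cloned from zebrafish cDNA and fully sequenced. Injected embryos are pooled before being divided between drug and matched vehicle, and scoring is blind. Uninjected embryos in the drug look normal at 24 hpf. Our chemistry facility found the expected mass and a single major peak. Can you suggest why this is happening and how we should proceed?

The likeliest explanation is that VPC23019 inhibits zebrafish S1pr2 under your conditions. Its selectivity label applies to mammalian receptors, and at 50 µM in zebrafish embryos it appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. Your checks make faulty material or injection bias unlikely.

Alternatively, the s1pr2 phenotype may depend on endogenous S1pr1 or S1pr3, or the compound may act on another target. We suggest proceeding as follows.

1. For S1pr1, try TY52156 at 100 µM in the water. Although sold as an S1PR3 antagonist, it appears selective for S1pr1 in zebrafish embryos, so address S1pr3 genetically. These assignments are uncertain, so inject each receptor's mRNA separately and check which phenotypes it rescues.

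2. If you need VPC23019, compare both mRNAs at 1, 3, 10, 25 and 50 µM, using injections that give similar severity. Lowering the concentration may not restore selectivity, but if one rescues only s1pr1, check s1pr3a and s1pr5a before working there. Overlapping curves would mean there is no usable selectivity in this assay.

3. For a direct answer, express zebrafish and human S1PR2 separately in cells and measure S1P responses with and without VPC23019, using a Rho pathway reporter and empty-vector controls. Inhibition of only the fish receptor indicates a species difference, while inhibition of both suggests excessive concentration or a downstream effect.

4. If neither is inhibited, inject s1pr2 mRNA after genetically disrupting s1pr1 and the s1pr3 paralogs. Suppression without drug would support dependence on those receptors.

Meanwhile, use an unrelated mRNA with a scorable phenotype as your negative control, and avoid attributing VPC23019 effects specifically to S1pr1 or S1pr3. Whichever drug you choose, use mutants or validated crispants to assign subtypes.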